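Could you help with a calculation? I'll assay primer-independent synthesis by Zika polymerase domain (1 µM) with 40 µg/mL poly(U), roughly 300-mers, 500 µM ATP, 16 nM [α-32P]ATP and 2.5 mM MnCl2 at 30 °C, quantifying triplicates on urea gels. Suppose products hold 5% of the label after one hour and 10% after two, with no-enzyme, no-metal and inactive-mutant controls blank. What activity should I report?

The label starts in ATP, and the 16 nM tracer adds negligibly to the 500 µM pool that it tracks. The α-phosphate stays in the RNA when pyrophosphate leaves, and the initiating nucleotide keeps its label too. So 5% and 10% correspond to 25 and 50 µM incorporated adenosine nucleotide.

Could the template run out? At about 306 g/mol per residue, your poly(U) supplies roughly 130 µM uridine, or 0.43 µM chains. Two hours of synthesis uses under 40% of that capacity, even without slippage or reuse. Ninety percent of the label remains unincorporated, and the doubling of product argues against meaningful depletion.

Label could also be added to template ends, which manganese can encourage. To explain the whole signal, every chain would need over 100 added residues, so limited tailing would contribute little. Products mainly longer than the template would be the reason to check with 3′-blocked poly(U).

On the gel, very short abortive products may merge with free ATP, so your number covers resolved RNA. Include any product retained in the wells, and divide by the whole lane's signal with unincorporated ATP still on the gel, or by a known input standard.

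Report 25 µM AMP incorporated per hour, or about 0.42 µM per minute. With 1 µM enzyme, that is about 25 nucleotides per enzyme per hour (0.42 per minute). Call it the apparent activity under these conditions, since it averages over initiation, elongation and any inactive protein.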